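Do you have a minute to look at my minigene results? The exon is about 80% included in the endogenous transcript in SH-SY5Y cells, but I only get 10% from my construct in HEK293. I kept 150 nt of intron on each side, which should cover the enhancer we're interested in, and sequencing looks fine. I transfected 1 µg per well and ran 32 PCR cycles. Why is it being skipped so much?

My best bet is the cell line. You've changed both the gene context and the cells, and HEK293 may lack the factors that promote this exon. Neuronal exons often depend on RBFOX, NOVA or SRRM4 and are repressed by PTBP1, which is abundant in HEK293.

The quickest test is to put the minigene into both lines and measure the endogenous exon alongside it, if HEK293 expresses the gene. Use vector-specific primers for the minigene, and try 50, 200 and 1,000 ng, topped up with empty vector. That separates the main possibilities:

1. If the minigene is included in SH-SY5Y, or the endogenous exon is also skipped in HEK293, the cells are responsible. Work in SH-SY5Y, or coexpress the suspected activator or knock down PTBP1 in HEK293.
2. If the minigene is skipped in cells that include the endogenous exon, even at low doses, it probably lacks context. Your 150 nt may cover the enhancer but miss other elements or a distant branch point, and strong vector splice sites can favor skipping. Extend to about 500 nt per side, guided by conservation. If that fails, use the native neighboring exons with as much intron as will fit.
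3. If inclusion rises as the DNA dose falls, overexpression is probably exhausting a limiting factor. Use the lowest dose that gives a clean signal and harvest at 24 hours.
4. If inclusion rises with fewer cycles, PCR is favoring the shorter, skipped product. This could exaggerate the gap but is unlikely to explain it all. You can check today by running your existing cDNA for 22, 25 and 28 cycles, with a no-RT control. Divide band intensities by product length if you use an intercalating stain.

Include your enhancer mutant once the baseline is up to roughly 40 to 80%, since at 10% you have little room to see a loss.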